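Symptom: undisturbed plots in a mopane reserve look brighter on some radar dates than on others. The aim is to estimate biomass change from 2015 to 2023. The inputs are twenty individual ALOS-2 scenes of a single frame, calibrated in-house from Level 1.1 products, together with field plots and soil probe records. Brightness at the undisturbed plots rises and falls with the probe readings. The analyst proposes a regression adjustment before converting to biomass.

Go ahead with the soil moisture regression. At the undisturbed plots, fit backscatter against moisture on the acquisition day, allowing each plot its own intercept. Bring every scene to a common moisture level using corrected = observed − slope × (moisture − reference moisture). Check whether the slope varies with woody cover, since open stands expose more soil. Then convert to biomass and calculate change over the elapsed time.

This correction can disappoint with annual mosaics. Those products join paths from different dates, and the provider's adjustments probably help weaken the link between brightness and moisture. They call for comparing all early–late year pairs and downweighting years whose path combinations are local outliers.

Here, every image is one scene of the same frame, calibrated by the analyst. No paths have been joined or balanced against their neighbours, so the physical moisture response is intact and there are no path combinations to screen.

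Finish with the normal validation. Stable plots withheld from the fit should show little change and no remaining relationship with moisture.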